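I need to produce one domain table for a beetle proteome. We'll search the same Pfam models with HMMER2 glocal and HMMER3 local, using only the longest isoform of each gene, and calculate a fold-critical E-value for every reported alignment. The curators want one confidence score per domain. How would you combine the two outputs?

Double-counting splice variants is the familiar hazard, but taking one isoform per gene deals with that.

What needs care is putting two differently screened sets of results on one scale. How impressive a value is depends on how often that tool's reported mistakes reach it, and this can vary greatly between tools.

After rescoring, HMMER3's wrong-superfamily hits look stronger than HMMER2's, probably partly because its filters favour high-scoring fragments. About a tenth of them reach 1e-6, against a hundredth of HMMER2's. Simply taking the smaller E-value would therefore overrate false HMMER3 fragments.

Calibrate each program before merging. HMMER3 needs cutoffs about 100 to 1,000 times stricter, but treat that only as a first estimate. Search SCOP sequences against your library, counting as negatives any hits outside their superfamily's full set of models. For each program, compute FPR, the fraction of reported negatives at or below each fold-critical E-value. Before applying any cutoff, pair beetle hits to the same model that overlap by at least 90%. Score each domain by averaging (1 − FPR) × model coverage over both programs, using each one's own FPR and zero for a missing hit.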